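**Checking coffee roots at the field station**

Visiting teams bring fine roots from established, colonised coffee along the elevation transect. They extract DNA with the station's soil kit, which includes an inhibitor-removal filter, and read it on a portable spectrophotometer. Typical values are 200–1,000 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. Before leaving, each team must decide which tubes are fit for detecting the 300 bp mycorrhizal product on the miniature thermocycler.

A quick verdict from the ratios would condemn tubes that will probably amplify.

1. Keep the kit extracts, because UV-absorbing impurities need not inhibit Taq when diluted. CTAB preps can look slightly purer and still fail.
2. Dilute each by its reading divided by 20. The reading probably exaggerates the DNA, but this multicopy target needs little.
3. Test 2 µL in a 25 µL PCR, because the evidence is too limited to guarantee success.
4. Approve tubes giving the expected band beside a blank no-template control, because that demonstrates usability directly.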